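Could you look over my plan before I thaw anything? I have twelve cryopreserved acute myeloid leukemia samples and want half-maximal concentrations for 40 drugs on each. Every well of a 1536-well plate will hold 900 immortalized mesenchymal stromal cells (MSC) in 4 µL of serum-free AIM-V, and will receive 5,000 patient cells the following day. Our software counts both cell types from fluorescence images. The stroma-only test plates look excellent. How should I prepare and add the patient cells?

Most people would suspend them in fresh AIM-V. That can make healthy stroma detach within a day, leaving holes and then mixed clumps that software cannot count. Your test plates cannot reveal this, because stroma alone stays intact. Suspend every sample in MSC-conditioned medium instead.

Seed separate MSC dishes in growth medium six days before thawing. Three days before thawing, at about 70% confluence, rinse them with PBS and switch to AIM-V. One day before thawing, seed washed MSC into the assay plates in fresh AIM-V.

On thawing day, centrifuge the medium from the dishes and immediately use the undiluted supernatant to suspend the blasts at 2,500 cells/µL. Gently add 2 µL onto the existing 4 µL, making one third conditioned medium. Add drugs in minimal volume after 24 hours, and image 72 hours later.

Inspect the cocultures before dosing and at readout, and repeat any screen with strong detachment. The evidence is limited, so run several samples in both media and check that potencies agree wherever both layers hold.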